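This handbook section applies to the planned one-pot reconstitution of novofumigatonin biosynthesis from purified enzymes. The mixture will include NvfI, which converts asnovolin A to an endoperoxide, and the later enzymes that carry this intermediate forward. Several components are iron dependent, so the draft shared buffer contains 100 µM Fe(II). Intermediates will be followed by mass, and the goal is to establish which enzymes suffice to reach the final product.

A hasty run could suggest that a downstream enzyme is missing or inactive when it has never received its substrate. In this buffer NvfI gives a hemiacetal isomer with the same mass as the endoperoxide.

1. Purify NvfI without EDTA and run its step with no added iron. The metal already present is sufficient, and the endoperoxide is then the major product.
2. Run a parallel tube with 100 µM FeSO₄ and record both retention times, because mass cannot separate the two products. Use the natural intermediate as a reference if you have it.
3. Add the later enzymes, initially unsupplemented, and follow the true endoperoxide peak to see whether it is consumed.
4. If a later step needs iron, test the addition separately, including endoperoxide with iron but no enzyme. Iron can help a peroxide-consuming enzyme, but if free Fe(II) is what generates the isomer, even a late addition could spoil the intermediate.
5. Assemble the first full reaction without the supplement, and admit iron only at a level where the correct intermediate still forms and is carried forward.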